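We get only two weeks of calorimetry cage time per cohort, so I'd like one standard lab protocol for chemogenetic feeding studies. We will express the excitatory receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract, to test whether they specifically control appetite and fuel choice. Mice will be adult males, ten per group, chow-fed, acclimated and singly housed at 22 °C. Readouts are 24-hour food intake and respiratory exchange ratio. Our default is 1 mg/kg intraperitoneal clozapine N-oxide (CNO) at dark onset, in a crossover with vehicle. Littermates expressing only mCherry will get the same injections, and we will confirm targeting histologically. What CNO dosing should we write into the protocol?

The design covers the familiar objections. The mCherry littermates control for CNO and its conversion to clozapine, the crossover controls for injection stress, and histology checks placement. A single injection may wear off and allow rebound feeding within 24 hours, but the calorimetry time course will show that.

The harder issue is whether 1 mg/kg suits these neurons. That dose is conventional for driving hM3Dq strongly, and it serves well in hypothalamic hunger circuits, where the response is increased eating, which an unwell mouse is unlikely to produce. Here the expected response is reduced eating, and the medial solitary nucleus also governs nausea, cardiovascular reflexes and thermoregulation. Strong, synchronous activation could cause malaise, immobility or hypothermia, particularly in singly housed mice at 22 °C, which must spend considerable energy keeping warm.

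Any of those states would lower intake and, with it, the respiratory exchange ratio, mimicking the hoped-for result. Neither control would expose the cause, because the disturbance would depend on both receptor and drug. It may not occur, but nothing stated excludes it, and it would undermine the claim of specificity. Simply choosing a lower dose would be another guess, since the response depends on the neuronal population and its receptor expression. Fortunately, dose finding needs no calorimetry time.

Even at a well-tolerated dose, eating less shifts metabolism towards fat oxidation, so a lower exchange ratio alone would not establish separate control of fuel choice.

I would therefore standardize a titration procedure for each new neuronal population instead of a fixed dose. Before the calorimetry slot, give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg at dark onset in home cages, with two to three days between doses. Record intake, body temperature, activity and posture, and stop escalating if mice become cold, inactive or visibly unwell. Take the lowest dose that reduces feeding without those signs into the crossover, adding a pair-fed vehicle session to interpret fuel choice. If no dose separates the effects, do not claim specific control of appetite.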